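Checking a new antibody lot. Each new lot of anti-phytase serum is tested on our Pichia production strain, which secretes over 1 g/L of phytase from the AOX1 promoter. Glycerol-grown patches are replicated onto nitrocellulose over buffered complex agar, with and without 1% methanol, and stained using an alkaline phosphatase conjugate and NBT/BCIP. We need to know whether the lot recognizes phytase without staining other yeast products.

1. Add an empty-vector strain to every membrane as the negative control. A producer this strong can stain as darkly without methanol as with 1%, so using it as a blank could make you reject good serum. Probably, leaving glycerol partly derepresses AOX1, and hours of captured protein saturate the stain.
2. Incubate methanol-free plates separately, because vapor could induce them.
3. Wash off all cells before adding antibody, because their phosphatases also convert NBT/BCIP.
4. Develop all membranes for the same time so that they are comparable. Watch closely, since color can appear within 30 seconds.
5. Judge the lot by comparing the strains. Dark producer patches beside pale empty-vector patches support specificity, whatever the methanol dose. If both strains stain, investigate nonspecific binding and endogenous phosphatase.
6. If induction also matters, Western blot serial dilutions of supernatants from cultures of matched density, because equally dark patches can hold unequal amounts.

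Evidence for full staining without methanol is thin, and its mechanism is untested, so record what your separately incubated plate shows.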